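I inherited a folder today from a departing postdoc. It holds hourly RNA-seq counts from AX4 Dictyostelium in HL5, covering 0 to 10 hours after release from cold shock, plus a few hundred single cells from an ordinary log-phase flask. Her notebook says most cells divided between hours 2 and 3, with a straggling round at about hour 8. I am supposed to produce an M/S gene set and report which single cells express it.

My instinct is to call hours 2–4 mitotic and hours 6–8 G2, but that could give me the answer backward. Messages accumulate ahead of the division they serve. By hour 3, ribosomal protein genes and other G2 growth markers are peaking, whereas the usual M/S markers tend to crest at hours 5–7 and drop by 8. Sliding back to hour 1 won't rescue me, since few M/S markers of unperturbed cells rise then. The cold probably distorts that cycle, although this explanation is untested.

So the decision that matters is to compare hours 5–7 with hour 3 and leave out hours 0–2. I'll treat those windows as provisional and work in this order.

1. I'll divide each well-detected gene's normalized values by their sum over time and multiply by 100.
2. I'll retain genes whose maximum is more than 1.5 median absolute deviations above their median, and group them by peak hour.
3. I'll cluster the single cells on their own and collect markers with AUC above 0.8, looking for a cytokinesis cluster and a translation and oxidative phosphorylation cluster.
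4. I'll run hypergeometric tests of each marker set against each hourly group, using genes measured in both datasets as background. These overlaps decide my windows. Annotation can't, because hour 1 also looks mitotic.
5. I'll keep genes that peak in the M/S window and are significantly higher there than in the reference.

The finished set should climb before the second division, decline afterward and not be mostly ribosomal. Roughly 30% of cells scoring high wouldn't alarm me, since late G2 is probably included.

The evidence for these hours is thin, and matching the clusters I used to choose them is circular. I'll ask whether we have a PCNA reporter line, and derive the windows afresh if we change strain, medium or synchronization.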